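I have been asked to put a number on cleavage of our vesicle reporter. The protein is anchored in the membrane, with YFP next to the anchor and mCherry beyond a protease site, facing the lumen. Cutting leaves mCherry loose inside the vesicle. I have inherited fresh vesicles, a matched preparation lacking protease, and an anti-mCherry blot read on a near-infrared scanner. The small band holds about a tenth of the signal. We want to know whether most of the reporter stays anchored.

Can I say that nine tenths stays anchored? Only if a loose mCherry counts as much on this blot as an attached one. The scanner's linear range cannot tell me that, because it only reads antibody bound to whatever stayed on the membrane. Free mCherry can be undercounted severalfold. If its relative response were 0.1, my fraction would be 10/(10 + 0.1 × 90), or about 53%, which would change our answer.

So I need to see the other side of the cut. I will blot the same material with anti-GFP and divide the anchored YFP fragment's signal by the sum of fragment and precursor.

I also want a measurement with no transfer. The anchor makes that possible, since permeabilizing the vesicles should release only cleaved mCherry. I will image before and after, calculate the fraction of red fluorescence lost, and use the protease-free preparation to account for bleaching and background loss.

Evidence for the bias is narrow, and our blot may be fine. Until these checks are done, I will label the tenth as a possibly large underestimate.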